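Until its enzymes are stopped, a sample keeps turning into something else. ACE2, which trims protein ends, loses its purification tag while sitting in insect cell culture. It probably clips the tag itself, because obstructing its active site keeps the tag attached and restores recovery.

In yeast membranes, a fatty acid called ricinoleate is readily transferred to coenzyme A, but other enzymes promptly release it again. Counting only the intact product makes transfer seem poor. Both measurements miss something that was there earlier.

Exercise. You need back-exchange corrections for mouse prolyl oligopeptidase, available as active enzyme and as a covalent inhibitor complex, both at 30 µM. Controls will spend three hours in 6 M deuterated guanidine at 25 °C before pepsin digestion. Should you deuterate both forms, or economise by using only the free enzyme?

Solution. Again a catalyst has time to destroy what will be measured. Like ACE2, this one is its own target, probably as active molecules meet unfolded ones. Peptides containing proline and alanine correspond to the vanishing lipid product, but counting their fragments won't recover their corrections.

Deuterate both. On the limited evidence available, this protease can cleave itself despite the guanidine and its preference for short substrates. Verify that the complex is inactive before unfolding it, starting from a 13-fold inhibitor excess for 30 minutes. Use it for the vulnerable peptides. The inhibitor can put the catalytic peptide out of sight, so obtain that from the free enzyme, or report it uncorrected if neither tube supplies it.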